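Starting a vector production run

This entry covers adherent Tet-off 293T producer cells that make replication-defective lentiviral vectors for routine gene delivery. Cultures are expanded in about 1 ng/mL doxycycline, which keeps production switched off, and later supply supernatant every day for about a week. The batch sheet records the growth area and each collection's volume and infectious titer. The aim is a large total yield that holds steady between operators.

1. Seed about 20,000 cells/cm² and grow for 96 hours with doxycycline. Omit poly-L-lysine, which offers no apparent benefit.
2. Drain gently and **do not rinse**. Although washing removes the drug faster, it tends to lower total yield and increase variation, probably by loosening the cells.
3. Refill at once, slowly, with warm, doxycycline-free complete medium at 0.16–0.24 mL/cm². Equalize any layers and incubate. Dilution is sufficient because the fraction of drug left in the medium is retained volume / (retained volume + fresh volume), typically a few percent.
4. Discard and replace the medium at 24 hours, which dilutes the remainder.
5. Harvest and refeed at 48 hours and daily thereafter, recording titer and detached cells. Stop when detachment becomes substantial.
6. Report the sum of (titer × harvest volume) / growth area, because early titers can flatter a run that fades quickly.

Support for this default is limited. Test washed against unwashed replicates if you change lines, use much more doxycycline, need only early harvests, or see slow induction in an intact layer.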